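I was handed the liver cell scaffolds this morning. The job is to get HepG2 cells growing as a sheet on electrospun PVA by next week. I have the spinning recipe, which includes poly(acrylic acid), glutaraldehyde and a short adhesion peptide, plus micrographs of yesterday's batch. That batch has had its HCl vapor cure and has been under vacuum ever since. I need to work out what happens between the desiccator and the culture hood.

Ordinarily I would wash the acid away with water, but that would carry off the peptide too. I'd have perfect-looking membranes that hold cells no better than PVA alone. Starting with medium would do the same.

So the order matters most. I'll drop them, still dry, into 1 M NaOH and leave them for 12 hours at room temperature. It's corrosive, so I need goggles and gloves. Medium washes come afterward, until the pH settles at the bottle's value.

Nobody has established the mechanism, so I'll verify retention with a fluorescent batch.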